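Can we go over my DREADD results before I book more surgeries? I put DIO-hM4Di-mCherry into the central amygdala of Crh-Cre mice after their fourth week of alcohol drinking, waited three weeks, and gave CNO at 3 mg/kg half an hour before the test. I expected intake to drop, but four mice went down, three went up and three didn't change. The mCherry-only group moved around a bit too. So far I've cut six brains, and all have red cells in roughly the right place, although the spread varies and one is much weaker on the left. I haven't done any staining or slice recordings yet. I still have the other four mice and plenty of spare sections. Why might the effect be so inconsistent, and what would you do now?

My best bet is that you're seeing ordinary drinking variability with little or no DREADD effect, since the changes go both ways and controls moved too. I'd hold the surgeries and work through these possibilities:

- A single test may be too noisy. Compare each change with that mouse's baseline range today. If the remaining four are alive, habituate them to injections, then run two or three counterbalanced CNO and vehicle pairs, at least 48 hours apart, alongside any remaining controls. Measure the first two hours and include a drip bottle.
- Coverage may be inadequate. Score bilateral CeA expression blind and plot it against intake change, staining for mCherry because the fusion is often dim. If the best-covered mice dropped most, refine your injections and set exclusion criteria beforehand.
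- The intended cells may not be inhibited. Check spare sections by Crh in situ, since CRF antibodies label cell bodies poorly. Save the last four for slices with 10 µM CNO, or compare Fos after CNO and vehicle as a rougher check. If inhibition fails, try fresh CNO or deschloroclozapine at 0.1 mg/kg, then another virus lot.
- These neurons may contribute little in your paradigm, as CeA CRF matters most in binge-like or dependent drinking.

If coverage and inhibition hold up but repeated tests stay flat, move to drinking in the dark or vapor exposure, sizing the cohort from your measured variability.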